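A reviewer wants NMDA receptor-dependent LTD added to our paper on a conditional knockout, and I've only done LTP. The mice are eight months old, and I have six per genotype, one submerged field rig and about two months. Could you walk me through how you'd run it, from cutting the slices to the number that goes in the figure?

I'd spend the first two or three weeks establishing LTD in spare, age-matched wild types, because a standard 1 Hz train often fails at eight months. Start with three 10-minute trains at 2 Hz, 10 minutes apart, and commit your twelve mice only once you get about 15 to 25% depression that 50 µM D-AP5 blocks.

- Cut 350 to 400 µm dorsal hippocampal slices in ice-cold, carbogenated sucrose solution. Recover them in ACSF at 32 °C for 30 minutes, then at room temperature for at least three hours. In adult rats, 1 Hz LTD can take five hours or more after dissection to develop fully. Mice and 2 Hz trains may differ, so compare early and late slices in the pilot and wait longer if the late ones depress more.
- Perfuse at 2 to 3 mL per minute and 30 to 32 °C, using your usual ACSF with 2.5 mM calcium and 1.3 mM magnesium.
- Stimulate Schaffer collaterals and record in CA1 stratum radiatum. Take an input-output curve, set 40 to 50% of maximal slope, and test every 30 seconds.
- Require a 20 to 30-minute baseline with under 5% drift, induce, and follow for 60 minutes after the last train. An unstimulated second pathway helps distinguish LTD from rundown.
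- Run one mouse a day, blind and with genotypes interleaved. Expect about three slices, using two for LTD and one for D-AP5, and rotate their order. Log time from dissection to induction and balance it across genotypes and treatments, so that an early failure doesn't pass for a knockout effect or drug block.

For the figure, express the initial fEPSP slope as a percentage of baseline and average minutes 50 to 60 after induction. Average slices within each mouse, then compare genotypes with Welch's t-test, with n equal to six. Show the time course, example traces and individual mice, and report the difference with its confidence interval, since this sample will only detect large effects. Fix exclusion rules beforehand, including a drifting fiber volley.

If the pilot fails even in late slices, try 4 mM calcium with 2 mM magnesium. If it still fails by week three, use 20 µM NMDA for three minutes and report it as chemical LTD, which tests the downstream machinery but bypasses synaptic induction.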